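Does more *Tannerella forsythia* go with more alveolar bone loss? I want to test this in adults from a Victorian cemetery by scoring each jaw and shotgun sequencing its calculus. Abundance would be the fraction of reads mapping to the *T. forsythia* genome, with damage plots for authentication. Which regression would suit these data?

Check what you are counting before choosing a model. Other Tannerella map there too, with equally ancient damage. One is *Candidatus* Tannerella abscondita, whose assemblies lack the virulence genes prtH and forsylisin, though whether it is less harmful is unknown.

Assemble genomes and cluster them with references across the genus at 95% average nucleotide identity. Remap every sample with that species and *T. serpentiformis*-group genomes included. If many reads switch and mismatches fall, excluding damage, count each species separately and flag mixtures. Keep your original counts only where nearly all reads stay and match closely.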